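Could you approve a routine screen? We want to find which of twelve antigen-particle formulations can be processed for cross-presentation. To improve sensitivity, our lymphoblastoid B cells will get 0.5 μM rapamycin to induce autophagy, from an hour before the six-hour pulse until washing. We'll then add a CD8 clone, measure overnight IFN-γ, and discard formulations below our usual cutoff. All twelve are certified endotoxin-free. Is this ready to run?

Endotoxin is the usual objection to a particle screen, but your certification covers that. My concern is that a drug with many effects is going onto cells that you also need for generating the signal. Whenever a treatment reaches the reporting machinery, the reading can move independently of the process being reported.

Yeast researchers meet this when they follow recycling of the endoplasmic reticulum by cleavage of a tag. DTT triggers the recycling but probably hinders the cleavage, so a strong inducer can look weak.

Your equivalent of cleavage is the B cell's stimulation of the T cell. Rapamycin can lower IFN-γ in this system despite inducing autophagy and being washed out, even with peptide that needs no processing. The evidence comes from one laboratory and the mechanism is unsettled, but your intended boost could push usable formulations below the cutoff.

So run a pilot first, and expect a net decrease. Test particles and minimal peptide, each with drug and vehicle, at antigen doses giving similar, subsaturating responses. Excess peptide can conceal suppression, and normal viability, uptake and surface MHC-I won't exclude it. If both responses fall by the same proportion, suspect general suppression. Credit processing only with a difference between the arms that labelled-particle uptake can't explain. Unless the pilot shows a real gain in sensitivity, screen your formulations without rapamycin.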